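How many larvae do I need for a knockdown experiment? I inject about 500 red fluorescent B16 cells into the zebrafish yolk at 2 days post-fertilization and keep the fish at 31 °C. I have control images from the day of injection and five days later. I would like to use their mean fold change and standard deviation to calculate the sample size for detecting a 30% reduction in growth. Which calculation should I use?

**Best answer:** First find out whether that fold change measures growth. B16 burden in yolk can climb to roughly 1.7 times baseline by day 3, then collapse when larvae are 5 to 6 days old. Dexamethasone can prevent the collapse, which suggests host immunity. Your day 5 value may therefore largely reflect survival.

Labs get mixed results, and yolk grafts can also stall or shrink throughout, so run a pilot. Inject the same suspension into yolk and perivitelline space, keep both groups at 31 °C, and image daily. Calculate B as area × mean intensity, summed over all deposits, and verify that it scales with injected cell number.

Choose a site that supports growth. If burden peaks, lock in that day and use B(peak)/B(0), keeping B(final)/B(peak) as a separate persistence outcome. Otherwise, use B(final)/B(0).

Now take the standard deviation, s, of the natural logs of your growth ratios. For 80% power at a two-sided 5% level, you need about 16s²/(ln 0.7)² larvae per group, plus an allowance for deaths.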